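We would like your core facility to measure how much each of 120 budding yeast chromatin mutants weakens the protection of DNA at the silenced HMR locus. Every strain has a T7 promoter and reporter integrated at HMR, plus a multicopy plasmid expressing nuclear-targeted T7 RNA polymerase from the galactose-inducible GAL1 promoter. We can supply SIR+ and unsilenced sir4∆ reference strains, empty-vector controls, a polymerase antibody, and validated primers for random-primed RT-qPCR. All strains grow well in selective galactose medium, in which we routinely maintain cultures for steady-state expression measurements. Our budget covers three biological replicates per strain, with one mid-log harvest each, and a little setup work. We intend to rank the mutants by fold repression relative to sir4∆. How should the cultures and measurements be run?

The ranking will rest on reporter RNA in sir4∆ divided by reporter RNA in each mutant. For that to measure protection, polymerase must be present in comparable amounts, its access must limit transcription, and the measurement must leave the chromatin as it was.

T7 transcripts lack normal capping and processing, but random priming avoids dependence on a poly(A) tail. Poor growth in galactose is excluded by the stated facts, and empty vectors will reveal transcription by host polymerases. Chromatin mutants could alter GAL1 expression or plasmid copy number, which is a real concern that the antibody can address.

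The less visible problem is duration. Cultures maintained in galactose contain abundant polymerase for many generations. Silent chromatin is dynamic and is rebuilt after replication, so the polymerase gets repeated opportunities to enter, and its passage may keep the locus open. Meanwhile, sir4∆ output may reach a ceiling. The SIR+ signal could then approach the unsilenced signal, compressing the range in which all 120 mutants must fall. The screen would partly measure resistance to prolonged transcription, with tight replicates and equal polymerase levels giving no warning. This is a plausible risk, not an established outcome, but a single steady-state harvest cannot detect it.

The setup allowance should therefore go to a time course in the two reference strains. Grow them in selective raffinose medium, add galactose, and sample at about 0.5, 1, 2, 4 and 8 hours, alongside cultures maintained in galactose. Choose the earliest time at which polymerase is well induced, SIR+ signal is measurable above empty vector, and the references are widely separated. Steady-state culture is acceptable only if it preserves that separation.

Brief induction makes slow-inducing mutants look better protected, so polymerase should be blotted from a portion of each harvest, and strains with discrepant levels left unranked.

The recommended screen is a timed galactose induction from raffinose, with one mid-log harvest at the chosen interval, three independent replicates, and both references in every batch.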